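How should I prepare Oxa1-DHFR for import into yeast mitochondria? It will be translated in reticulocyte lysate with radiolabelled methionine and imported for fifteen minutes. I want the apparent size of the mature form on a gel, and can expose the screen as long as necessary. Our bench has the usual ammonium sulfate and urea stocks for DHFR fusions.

Best answer. Precipitating and unfolding a protein can cost it its loosely attached helpers, so ask whether their loss could mislead you. With strong presequences such as Oxa1, this treatment reduces import, probably because targeting factors from the lysate are removed. That spoils an experiment whose answer depends on how much gets in.

Yours depends on where a band runs. Molecules that reach the matrix meet the same processing peptidase however they were delivered, so your band may be fainter but will sit in the same place.

The customary preparation is fine. Precipitate with ammonium sulfate, dissolve in 8 M urea, and dilute into energised mitochondria. After import, digest with 100 µg/ml proteinase K for 30 minutes on ice, and run the sample beside input precursor and size markers.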